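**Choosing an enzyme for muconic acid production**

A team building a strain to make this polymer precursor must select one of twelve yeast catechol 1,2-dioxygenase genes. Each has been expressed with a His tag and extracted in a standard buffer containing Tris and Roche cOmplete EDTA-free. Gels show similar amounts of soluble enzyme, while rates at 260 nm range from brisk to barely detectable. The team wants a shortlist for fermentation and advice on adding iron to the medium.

The shortlist should wait until the rates have been measured without the protease inhibitor cocktail. This additive can lower a yeast catechol dioxygenase's activity more than tenfold. Since relatives may differ in sensitivity, sorting the existing numbers could select for tolerance of something the production strain will never encounter. The effect is documented for one enzyme, and its mechanism is unknown, so it must be checked candidate by candidate.

Begin by marking the weak entries as inconclusive. Grow fresh cultures, divide each pellet, and prepare cold lysates near pH 7.5 with and without cocktail. Omit EDTA throughout. Schedule the work so that every lysate is read promptly, because crude material can lose around half its activity in a day at 4°C and all of it on freezing. Desalted leftovers are no substitute, as the inhibition is not known to be reversible.

Next, monitor 260 nm at 20-25°C in 50 mM Tris-HCl, pH 7.5, containing about 0.5 mM catechol. Include empty-vector and known-active samples, and deduct the empty-vector slope before applying this formula:

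U/mL = (absorbance change per minute × assay volume) / (16.8 × path length in cm × sample volume)

Then expose a portion of each inhibitor-free lysate to cocktail at the screening dose for the original time. A rate that rises on omission and falls on addition identifies a working enzyme that the screen concealed. Repeat all earlier negatives, and rank the genes on fresh, inhibitor-free rates, allowing for the amount of enzyme present.

Where proteolysis is visible, purify promptly by metal affinity, desalt and refrigerate. Residual nickel can itself inhibit the enzyme.

The original screen gives no grounds for supplementing the medium with iron. Examine iron loading, tag placement and substrate preference for those candidates that stay inactive after retesting.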